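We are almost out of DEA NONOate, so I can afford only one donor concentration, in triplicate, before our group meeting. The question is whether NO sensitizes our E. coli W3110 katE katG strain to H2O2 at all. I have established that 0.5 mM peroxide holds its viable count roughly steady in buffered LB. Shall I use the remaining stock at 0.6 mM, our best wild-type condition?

Use 0.06 mM instead, even though it is weaker in wild type. Run untreated, donor-only, peroxide-only and combined cultures, keeping H2O2 at 0.5 mM. This much donor should already stop respiration, fully engaging a sensitizing pathway independent of catalase. Tenfold more adds protection against peroxide, with no catalase inhibition to offset it, and would probably make NO look inactive. Look for combined survival below what multiplying the separate surviving fractions predicts. If you see none, titrate both agents when fresh stock arrives before ruling out another target.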